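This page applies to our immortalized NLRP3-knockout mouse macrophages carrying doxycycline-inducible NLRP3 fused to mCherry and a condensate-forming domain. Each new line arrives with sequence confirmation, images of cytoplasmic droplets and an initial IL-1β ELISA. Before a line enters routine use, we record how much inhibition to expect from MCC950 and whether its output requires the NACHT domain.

1. Image primed, induced cells and measure IL-1β with and without nigericin. If droplets accompany trigger-free release, predict roughly 100% of vehicle under MCC950, despite the wild-type sequence and early dosing. Clustering probably loosens the closed state that the drug stabilizes. The evidence is narrow and indirect, so check every line.
2. Titrate MCC950 (0.1–10 µM) alongside oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM). These four act differently and should still inhibit.
3. Dose 30 minutes before LPS and doxycycline, and collect about 11 hours later. Report 100 × treated/vehicle within each line, because absolute outputs differ.
4. Confirm MCC950 activity on wild type with nigericin and on R258W. The latter shows that it works on a trigger-free schedule.
5. Reject doses that inhibit trimerized pyrin domain cells, since these affect priming, viability or downstream steps.
6. Test a Walker A version for dependence on ATP binding. If it is inactive and the other inhibitors work, record the line as NACHT-dependent, however flat its MCC950 curve.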